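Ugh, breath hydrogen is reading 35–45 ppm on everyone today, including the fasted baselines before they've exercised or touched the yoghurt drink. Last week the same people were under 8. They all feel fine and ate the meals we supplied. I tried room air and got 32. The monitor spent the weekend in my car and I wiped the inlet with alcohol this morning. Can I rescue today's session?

Possibly, but not with the readings you have so far. Room air should read close to zero, so 32 ppm points to the monitor, and the alcohol wipe is the likeliest cause. Electrochemical hydrogen sensors respond to alcohol vapour and can take hours or longer to recover. Next likeliest is temperature drift or condensation from the weekend in the car.

Hold off on the exercise and drink if you can. Remove the wiped fittings, fit fresh ones and leave the inlet open in a ventilated room at normal temperature, away from wipes and hand gel. Read room air every 15 minutes. A steady fall fits either alcohol clearing or the sensor settling, and the treatment is the same. If it drops promptly in another room, suspect vapour in the lab. Don't zero it while it is still drifting, as later readings could come out falsely low.

Once room air is stable within a couple of ppm of zero, calibrate with the manufacturer's gas and repeat the fasted baselines. If those are back near last week's values, carry on and record the delay.

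If it hasn't settled within about an hour, borrow a monitor, or collect end-expiratory breath in gas-tight foil bags made for breath testing and read them later, within the supplier's storage limit. Take duplicates at baseline, and use the same instrument for each person's whole series. Don't just subtract 32, because the offset will probably change through the session and the sensitivity may have shifted too.

Without either backup, rebook if hydrogen is a main outcome, ideally before anyone has the drink. If it is secondary, collect everything else, including gut symptom scores, and mark hydrogen as missing. A monitor that still reads high or fails calibration after airing overnight may need a new sensor.

In future, store it indoors, use only the alcohol-free cleaning method in the manual and check room air before volunteers arrive.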